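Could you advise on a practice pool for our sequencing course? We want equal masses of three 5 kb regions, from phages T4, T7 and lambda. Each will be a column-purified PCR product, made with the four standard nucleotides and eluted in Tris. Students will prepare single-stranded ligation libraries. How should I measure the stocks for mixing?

With material from several sources, I first ask whether one assay will see it all equally, because a chemical variant that responds weakly gets added in excess.

Native T4 DNA is such a variant. Its glucosylated hydroxymethylcytosines probably hinder the Qubit dye, which appears to read about threefold low. It then gets roughly two to three and a half times its intended share in ligation libraries, though multiple displacement amplification nearly erases it.

All that requires modified bases, however, and PCR with standard nucleotides doesn't reproduce them. Your three products are ordinary double-stranded DNA. Measure each with the Qubit dsDNA assay, combine equal masses, say 50 ng apiece, and expect about a third of the reads from each.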